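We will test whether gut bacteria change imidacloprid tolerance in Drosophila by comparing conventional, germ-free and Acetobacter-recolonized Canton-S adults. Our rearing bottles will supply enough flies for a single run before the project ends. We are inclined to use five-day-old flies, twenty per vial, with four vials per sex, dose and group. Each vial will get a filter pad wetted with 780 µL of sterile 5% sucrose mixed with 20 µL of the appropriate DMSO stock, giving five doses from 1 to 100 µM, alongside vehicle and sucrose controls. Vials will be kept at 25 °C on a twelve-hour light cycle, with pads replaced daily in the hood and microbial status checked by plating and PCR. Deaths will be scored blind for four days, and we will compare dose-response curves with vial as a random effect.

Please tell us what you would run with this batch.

Sucrose pads work well for comparing fly strains, whose differences persist whatever they eat. Here the difference is a gut population that, in laboratory flies, depends largely on eating bacteria growing in the food. A fresh sterile pad each day, with no protein source, removes much of that supply. The colonized flies could lose most of their bacteria before deaths accumulate, hiding a real effect while plating and PCR still score them positive. Some Acetobacter strains persist well, so the extent of the loss is uncertain, but discovering it afterward would not rescue a single run.

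The recipe also gives 2.5% DMSO in the flies' only food and water for four days. That may cause deaths by itself, perhaps unequally among groups with different nutritional reserves, and vehicle controls could reveal the damage without undoing it. Meanwhile, imidacloprid can immobilize adults at doses well below those that kill them promptly, so 100 µM may leave the upper part of the curves undefined.

Starvation is less worrying, since adults generally survive four days on sucrose. Blind scoring and the random effect already cover observer bias and shared vial conditions.

I would keep the layout but remake the stocks to deliver 4 µL per 800 µL, giving 0.5% DMSO throughout and doses of 3, 15, 60, 250 and 1,000 µM. I would also replenish the bacteria on every fresh pad, controls included, using about a million washed Acetobacter cells for recolonized flies, a similar washed inoculum from their own bottles for conventional flies, and sterile buffer for germ-free flies. A shift in the curves would then reflect continued association with bacteria, including anything they do to the compound on the pad.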